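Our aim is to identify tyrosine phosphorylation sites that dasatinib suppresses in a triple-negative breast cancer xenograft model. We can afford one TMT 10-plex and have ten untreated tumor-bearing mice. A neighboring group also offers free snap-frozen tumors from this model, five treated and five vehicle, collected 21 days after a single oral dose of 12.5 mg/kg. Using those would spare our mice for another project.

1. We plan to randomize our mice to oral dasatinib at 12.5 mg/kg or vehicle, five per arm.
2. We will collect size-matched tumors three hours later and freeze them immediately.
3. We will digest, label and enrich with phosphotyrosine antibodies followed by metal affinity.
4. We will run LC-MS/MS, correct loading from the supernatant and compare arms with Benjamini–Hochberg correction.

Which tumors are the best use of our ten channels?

Dasatinib inhibits its kinases reversibly and clears from mouse plasma with a half-life of a few hours. Phosphotyrosine turns over within minutes, so suppression should last only about as long as enough drug remains in the tumor. The free tumors were collected roughly 500 hours after a single dose.

I can think of a few ways the drug might linger, but none plausibly spans that gap. As a lipophilic weak base, it can partition into membranes and acidic compartments, yet those stores drain as plasma levels fall. The liver converts some to active metabolites, but these are excreted too. Nor does it attach covalently to its targets, and most of the kinase molecules present at dosing will have been replaced in three weeks. Any remaining differences would more likely reflect regrowth, altered cell composition or chance than ongoing inhibition. Snap-freezing will have preserved those tumors well, but at the wrong moment for this question.

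At three hours, by contrast, I expect an oral dose of 12.5 mg/kg to have been absorbed and to be substantially inhibiting Src family kinases. That is also too soon for much change in tumor composition or most protein levels, so a lower phosphopeptide signal should mostly mean less phosphorylation. The hits will include downstream sites as well as direct substrates, which fits the stated aim.

I do not see a flaw in the processing. Immediate freezing limits the phosphorylation changes that follow excision. Labeling before enrichment lets all ten samples pass through the antibody and metal affinity steps together, so losses there are shared. Nearly all the peptide mass stays in the antibody supernatant, making it a sound loading reference. Normalizing to the enriched fraction could erase the broad suppression being sought, and the outline avoids that. TMT ratio compression and five animals per arm may hide small effects, but strongly suppressed sites have a good chance of surviving Benjamini–Hochberg correction.

I am confident that the ten channels are best spent on your own mice, five given dasatinib and five given vehicle, with tumors collected at three hours. Go ahead with the outline as written.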